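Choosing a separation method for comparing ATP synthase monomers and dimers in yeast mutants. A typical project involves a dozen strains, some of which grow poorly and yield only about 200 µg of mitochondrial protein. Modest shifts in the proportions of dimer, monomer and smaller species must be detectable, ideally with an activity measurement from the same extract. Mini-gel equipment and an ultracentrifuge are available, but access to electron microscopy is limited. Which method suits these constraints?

Use clear native PAGE with digitonin, which fits a dozen strains on one 15-well mini-gel. The Coomassie in blue native PAGE can split F1 from Fo in some samples, mimicking an assembly defect.

1. Solubilise 100 µg of mitochondria at about 2 g digitonin per g protein (titrate on wild type first) for 20 minutes on ice. Clear at 20,000 g for 20 minutes.
2. Run two cold, Coomassie-free 3–12% gels, loading 15 µg for blotting and 50 µg for activity. For high resolution, add 0.05% deoxycholate and 0.02% DDM to the cathode buffer.
3. Probe for Atp2, expressing each species as a fraction of its lane's unsaturated signal across three independent cultures.
4. Stain for activity in Tris-glycine, pH 8.3, with 8 mM ATP, 14 mM magnesium sulphate and 0.2% lead nitrate.

Cathode detergents may disrupt fragile dimers, so first compare runs with and without them. Sucrose gradients resolve less well, so save them for recovering complexes.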